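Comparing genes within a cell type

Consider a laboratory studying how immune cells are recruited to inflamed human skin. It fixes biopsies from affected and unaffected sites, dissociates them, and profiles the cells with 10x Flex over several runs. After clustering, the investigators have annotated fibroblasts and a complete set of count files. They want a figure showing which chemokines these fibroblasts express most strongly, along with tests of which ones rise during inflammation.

A Flex count arises when a pair of probes hybridizes to RNA, is ligated, and is sequenced with a cell barcode. Most genes have about three pairs, whose counts the software adds together. Their contributions can differ more than a hundredfold, so a single probe may supply almost everything, even for an abundant transcript. Hybridization, ligation, accessibility, and isoform usage are possible causes, though untested.

Consequently, a chemokine with one working probe can appear about threefold lower than an equally abundant one with three. Averaging over all designed probes leaves this bias intact. Inspect the probes before interpreting totals, and consider averaging only the stronger ones.

1. Load the raw probe-by-barcode matrix and keep the barcodes called as cells.
2. Pool affected and unaffected samples, and find each probe's mean count, including zeros.
3. Calculate r = probe mean / highest probe mean for the gene. To illustrate each probe's share, divide by the sum of the gene's probe means instead.
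4. Examine the distribution of r and remove probes below 0.2. Try 0.1 and 0.3 as well, since the threshold is a rule of thumb. Ratios are unstable for genes near the detection limit.
5. Apply one retained list to all runs, because separate lists can create batch effects.
6. In each cell, calculate gene value = sum of retained probe counts / number of retained probes, and then normalize.

Count the survivors. Roughly two probes in three may remain, although this guide rests on little evidence and is not a target. The strongest probe could be off-target, so confirm that it labels the expected cell types for each key chemokine. Also check whether rejected probes carry information in rare cells.

Finally, draw the figure from default sums too and see which conclusions hold. Filtering and averaging has not been shown to improve accuracy, and it does not yield absolute abundance. For the inflammation tests, sums are usually adequate because constant probe efficiency largely cancels. Models requiring integers need sums in any case.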